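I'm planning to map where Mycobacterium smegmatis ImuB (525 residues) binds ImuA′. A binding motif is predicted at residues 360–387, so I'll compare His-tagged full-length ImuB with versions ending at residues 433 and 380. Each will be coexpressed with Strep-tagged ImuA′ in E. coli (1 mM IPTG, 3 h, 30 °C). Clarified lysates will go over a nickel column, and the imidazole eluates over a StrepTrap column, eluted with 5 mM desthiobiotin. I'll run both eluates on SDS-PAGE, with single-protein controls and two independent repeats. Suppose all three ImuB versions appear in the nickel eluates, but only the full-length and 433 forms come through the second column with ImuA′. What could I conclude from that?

Your two columns ask separate questions. The nickel step shows that each ImuB version is made and recoverable from the soluble fraction, and the Strep step asks whether it stays attached to ImuA′. The single-protein controls cover ImuB sticking to the second resin and ImuA′ sticking to the first.

The main alternative is that ending at 380 damages ImuB generally. To explain your result, removing a further 53 residues would have to disrupt a binding surface elsewhere while leaving the protein soluble and purifiable. Soluble aggregates can do that, but both cuts lie in the C-terminal extension, which is predicted to be largely flexible, beyond the polymerase-like core. If the 380 form is recovered at a similar yield and the expected size, global misfolding is unlikely. Losing local structure around the motif would simply be part of disrupting the site.

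The other possibility is that the 380 culture contains too little ImuA′. It would have to be largely missing to turn clear copurification into none, which is unlikely with the same expression arrangement. A Strep blot of total and clarified lysate would check this, bearing in mind that ImuA′ may be less soluble when it has no partner to bind.

You could conclude that residues 434–525 are dispensable for the interaction, and that something in 381–433 is needed for a complex stable enough to survive both columns. That supports the predicted motif, since ending at 380 removes its last seven residues. It doesn't separate those seven from 388–433, show that the motif is sufficient, or exclude weak residual binding. A construct ending near 390 and substitutions of conserved motif residues in full-length ImuB would narrow it down.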